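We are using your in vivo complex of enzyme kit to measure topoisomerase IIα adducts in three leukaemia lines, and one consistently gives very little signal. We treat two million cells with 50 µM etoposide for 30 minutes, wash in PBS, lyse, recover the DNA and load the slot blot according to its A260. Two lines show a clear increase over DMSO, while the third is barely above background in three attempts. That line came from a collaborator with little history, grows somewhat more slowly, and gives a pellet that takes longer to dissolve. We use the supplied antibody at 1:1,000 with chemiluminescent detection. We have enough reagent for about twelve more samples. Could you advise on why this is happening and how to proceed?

The most likely explanation is that the third line forms fewer adducts because it contains less topoisomerase IIα. However, the PBS wash and slow-dissolving pellet could both lose real signal, so please address these before calling it resistant.

1. The target may be scarce. Topoisomerase IIα falls in slowly cycling cells and often in drug-selected lines. Run a whole-cell western of all three lines, harvested in log phase. If the band is weak or absent, try an antibody against the N-terminal region, as some resistant lines make a C-terminally truncated protein.
2. Complexes may be reversing during the wash, which takes only minutes without drug. Spin the cells briefly in their treatment medium, aspirate and lyse immediately.
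3. The DNA may be incompletely dissolved, making A260 and loading unreliable. Avoid overdrying, allow longer to dissolve, and shear until uniform. Measure with a fluorescent DNA dye, since RNA inflates A260, and check membrane loading with a DNA stain or antibody.
4. The line may export etoposide through P-glycoprotein. A rhodamine 123 efflux test with and without verapamil will check this.

Start with the western and an etoposide viability curve, since neither uses extraction reagent. Also ask your collaborator about previous drug selection, and arrange STR and mycoplasma tests.

Then use six samples with direct lysis: a responsive line with DMSO and 50 µM etoposide, and the problem line with DMSO, 50 µM, 200 µM, and 50 µM plus 10 µM verapamil added 30 minutes beforehand. Blot two or three DNA amounts from each, and keep six samples for confirmation.

Recovery at 50 µM alone indicates handling, rescue by verapamil indicates efflux, and a weak western with persistently low adducts indicates low target. If protein is normal and nothing restores the signal, sequence TOP2A for a resistance mutation. With loading verified and the control line responding, a low signal is a result you can report.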